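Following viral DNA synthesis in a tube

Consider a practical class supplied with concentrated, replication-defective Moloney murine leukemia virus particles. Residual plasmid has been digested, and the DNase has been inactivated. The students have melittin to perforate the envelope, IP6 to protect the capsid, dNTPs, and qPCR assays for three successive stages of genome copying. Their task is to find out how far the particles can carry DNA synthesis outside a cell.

These supplies appear sufficient, yet efficient synthesis takes one more ingredient: a suitable ribonucleotide at millimolar concentration. In its absence, total yield is low and products around 1.5 kb are barely made. ATP or CTP at 6.7 mM meets the need, for reasons still unknown. GTP, UTP and high IP6 all stabilize the core but cannot substitute. An intact core is thus not necessarily an active one.

Assemble 20 µL reactions containing 8 µL of particles at these final concentrations.

| Ingredient | Concentration |
|---|---|
| Neutralized ATP | 6.7 mM |
| Tris, pH 7.4 | 25 mM |
| NaCl | 75 mM |
| MgCl₂ | 3.3 mM |
| dATP, dCTP, dGTP, dTTP | 52, 60, 46, 80 µM |
| IP6 | 40 µM |
| Melittin | 6.25 µg/mL |

After 10 hours at 37 °C, recover the DNA on a column and measure all three stages. A parallel tube without ATP should give far less product. Repeat that control whenever dNTP levels, free magnesium or the virus change, because the requirement may not carry over.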